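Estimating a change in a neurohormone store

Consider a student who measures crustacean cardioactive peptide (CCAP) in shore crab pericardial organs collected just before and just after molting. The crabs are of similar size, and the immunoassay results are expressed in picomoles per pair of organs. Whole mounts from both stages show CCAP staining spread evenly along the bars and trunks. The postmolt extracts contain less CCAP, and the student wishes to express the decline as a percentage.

Comparisons of organ content become unreliable when the target is concentrated in a small region that is lost more often at one stage. Ecdysis-triggering hormone in these same organs is an example. It lies chiefly on the easily torn bars, whose loss can resemble about 95% depletion, and a reference peptide spread throughout the organ cannot reveal the error.

The student's target, however, is evenly distributed. A small missing fragment removes only a correspondingly small share of the CCAP, so the standard calculation is appropriate.

Average the technical replicates for each crab, then find the mean content per pair at each stage. Calculate:

Percentage depletion = 100 × [1 − (mean content after / mean content before)]

Treat the crab as the unit of replication, and obtain a confidence interval by bootstrapping animals within each stage. Report both means, the numbers of animals, and the percentage with its interval. Describe the result as a net decrease in stored CCAP, since content reflects the balance of supply, release and breakdown.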